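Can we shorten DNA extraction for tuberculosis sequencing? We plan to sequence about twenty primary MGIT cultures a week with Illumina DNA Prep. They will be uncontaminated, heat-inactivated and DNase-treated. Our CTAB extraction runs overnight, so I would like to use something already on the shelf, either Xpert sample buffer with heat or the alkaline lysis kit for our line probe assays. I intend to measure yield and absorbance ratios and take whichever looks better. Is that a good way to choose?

Your reads will come from DNA that the library kit has tagmented and amplified. Yield and absorbance are measured before that happens, and they predict it poorly. Extracts made with Xpert buffer and heat fail library preparation even at high yield, after either precipitation or CTAB purification.

Assuming your line probe kit is GenoLyse, use that. After clean-up, expect about four-fifths of reads to map, much as with CTAB.

1. Take heat-inactivated, washed, DNase-treated cells from 5 mL of culture.
2. Follow the kit instructions, but extend the 95°C incubation to 10 minutes. Leave lysate and pellet together until precipitation.
3. Spin at 21,000 × g for 10 minutes. Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold 96–100% ethanol.
4. Hold at −20°C for an hour and spin for 10 minutes at 4°C. Wash with 70% ethanol, dry, and dissolve in 20 µL of water.
5. Clean with an equal volume of AMPure XP beads, then run Illumina DNA Prep with 10 PCR cycles.

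Keep every step, since nobody has established which can go.

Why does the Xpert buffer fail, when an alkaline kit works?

The reason for the failure is unknown. It also isn't established how far GenoLyse denatures DNA, so its success doesn't show that denatured DNA can be tagmented.

The evidence is limited, and individual low-yield cultures remain an open question. Split a few of your cultures, including a low-yield one, between GenoLyse and CTAB. Run a PCR for the 615 bp pncA fragment, which flags the Xpert failure. If there is no band, troubleshoot or change method. If there is one, sequence, because a band doesn't guarantee good reads. Switch only if mapping and depth per read match or beat CTAB.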